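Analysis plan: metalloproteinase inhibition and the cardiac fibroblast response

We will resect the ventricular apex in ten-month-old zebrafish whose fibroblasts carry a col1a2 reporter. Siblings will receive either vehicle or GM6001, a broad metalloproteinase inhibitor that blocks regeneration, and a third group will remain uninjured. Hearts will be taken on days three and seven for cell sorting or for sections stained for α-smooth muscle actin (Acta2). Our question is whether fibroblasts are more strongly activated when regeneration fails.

An Acta2 count collects every cell making that protein, whatever its type. In resected adult zebrafish hearts, fibroblasts respond without detectably inducing it. Under GM6001, non-vascular Acta2+ cells increase by day seven, but they lack the reporter. Acta2 alone would therefore hide the vehicle group's response and credit unidentified cells to fibroblasts in the treated group.

Our primary outcomes will be reporter-positive cell counts and expression of the activation genes postnb and fn1a/b in the combined population of fibroblasts and epicardium, the heart's outer covering. On each day, we will compare both injured groups with uninjured hearts and with each other.

At day seven, we will also co-label Acta2, reporter and nuclei, scoring roughly 650 lower-ventricle cells per heart. Vessel walls will confirm staining but will not be counted. Reporter-negative Acta2+ cells will be tabulated separately.

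A co-investigator asks, "Why don't these fibroblasts turn on Acta2 as mouse ones do, and would the reason change our plan?" It could be the species, or the difference between cutting and infarction, and that is unsettled. Our outcomes detect the response under either explanation, so we will keep them as primary.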